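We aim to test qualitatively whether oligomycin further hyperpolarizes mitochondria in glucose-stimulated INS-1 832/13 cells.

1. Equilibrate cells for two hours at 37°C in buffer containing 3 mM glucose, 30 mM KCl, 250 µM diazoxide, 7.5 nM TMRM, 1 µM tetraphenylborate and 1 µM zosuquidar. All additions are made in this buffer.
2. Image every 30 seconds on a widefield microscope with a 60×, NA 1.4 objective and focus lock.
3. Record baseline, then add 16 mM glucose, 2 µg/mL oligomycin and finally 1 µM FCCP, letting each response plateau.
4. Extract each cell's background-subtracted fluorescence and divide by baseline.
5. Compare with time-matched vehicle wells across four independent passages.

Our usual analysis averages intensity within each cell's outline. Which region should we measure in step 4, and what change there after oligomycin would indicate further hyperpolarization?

With 7.5 nM TMRM present in every addition, the cells have a steady reservoir of dye at a concentration unlikely to quench. My first concern with a cell outline is that dye moving from cytosol to mitochondria would leave its average unchanged. But that requires the cell to hold a fixed amount of dye. Here tetraphenylborate speeds exchange with the bath, and each response is allowed to plateau, so the cytosol should refill as mitochondria take up more, raising the total.

That total also depends on plasma membrane potential, which glucose and oligomycin would normally shift through ATP-sensitive potassium channels. However, diazoxide holds those channels open and 30 mM KCl sets the voltage near the potassium equilibrium potential, so I expect little interference. Zosuquidar blocks P-glycoprotein, making it unlikely that falling ATP would brighten cells by slowing dye export. The matched vehicle wells account for continued loading and bleaching.

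I can't tell from the bath concentration alone that the matrix stays below quenching at its most polarized. Still, quenching would be expected to blunt a sustained rise or cause a transient dip, so it would not explain away a higher plateau. The preceding glucose response also shows whether these cells brighten when their mitochondria hyperpolarize.

Would a smaller region do better? A mitochondrial mask in widefield includes blurred light from neighboring structures, and the pixels it selects could change if oligomycin fragments the network. The whole outline is much less sensitive to that rearrangement, and focus lock limits drift. The nucleus reports free cytosolic dye, which should return to roughly the same level at each plateau because the bath and plasma membrane voltage set it. Measuring there would lose the sustained response.

I am therefore fairly confident that the usual analysis is right for this qualitative question. Keep measuring the background-subtracted mean within each whole cell's outline, divided by baseline. Further hyperpolarization should appear as a sustained increase after oligomycin above the glucose plateau, beyond any change in the vehicle wells and consistent across the four passages, with the signal then collapsing after FCCP.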